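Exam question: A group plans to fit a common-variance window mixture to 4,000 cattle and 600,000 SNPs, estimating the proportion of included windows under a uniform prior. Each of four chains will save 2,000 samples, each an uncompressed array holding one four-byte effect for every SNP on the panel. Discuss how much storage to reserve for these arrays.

Model answer: The model selects its own size from vastly more predictors than records. Such fits can grow much too large, probably because excess predictors accommodate noise, and here nearly every window may be included. That would mislead anyone interpreting the proportion biologically, who should estimate it on an evenly thinned panel and fix it for the dense run.

For inflation to affect storage, however, file size would have to depend on how many effects are nonzero, as it does in sparse or compressed formats. These arrays hold every SNP, and a zero occupies four bytes like any other value.

The ordinary calculation therefore stands. One sample takes 600,000 × 4 bytes, or 2.4 MB, and one chain takes 4.8 GB. The group should reserve 19.2 GB, whatever proportion the chains reach.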